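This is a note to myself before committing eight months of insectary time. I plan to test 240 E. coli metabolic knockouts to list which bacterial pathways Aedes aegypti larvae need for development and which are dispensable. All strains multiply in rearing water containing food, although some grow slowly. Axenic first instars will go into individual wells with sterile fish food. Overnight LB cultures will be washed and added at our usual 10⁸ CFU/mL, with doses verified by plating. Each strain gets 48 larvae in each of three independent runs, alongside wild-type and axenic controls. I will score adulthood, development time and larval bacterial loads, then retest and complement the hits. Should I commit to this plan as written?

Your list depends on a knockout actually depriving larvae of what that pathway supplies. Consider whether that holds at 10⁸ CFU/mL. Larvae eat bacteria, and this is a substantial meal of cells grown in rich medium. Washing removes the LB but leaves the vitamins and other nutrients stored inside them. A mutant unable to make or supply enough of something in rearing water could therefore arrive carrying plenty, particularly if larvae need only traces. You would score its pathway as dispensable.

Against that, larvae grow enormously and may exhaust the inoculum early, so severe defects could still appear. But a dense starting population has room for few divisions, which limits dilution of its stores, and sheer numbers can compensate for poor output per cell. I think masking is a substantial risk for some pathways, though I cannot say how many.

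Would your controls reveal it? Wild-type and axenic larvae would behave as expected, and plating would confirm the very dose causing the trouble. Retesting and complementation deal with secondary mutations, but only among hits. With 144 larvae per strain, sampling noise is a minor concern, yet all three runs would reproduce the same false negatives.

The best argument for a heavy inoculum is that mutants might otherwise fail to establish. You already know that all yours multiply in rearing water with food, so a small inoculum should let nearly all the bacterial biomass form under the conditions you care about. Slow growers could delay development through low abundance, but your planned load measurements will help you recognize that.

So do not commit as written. Could a trial on a handful of mutants clear the usual dose for the rest? It could not, because masking would depend on the pathway, and you do not know which ones are vulnerable. If five of your 240 were affected, a random dozen would miss them all about three times in four. Every strain needs to be tested under conditions where its defect can show.

Run the whole screen from about 10³ CFU/mL, with identical food rations. That delivers a hundred thousand times less LB-grown material, so almost every cell the larvae eat will have been built in the well. Before starting, confirm that wild type supports reliable development from that dose, and move up tenfold at a time only if it does not. During the screen, count bacteria in the water over time as well as in washed larvae. Poor development with normal counts points to a metabolic contribution, whereas poor development with low counts remains ambiguous.

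Retest and complement the hits as planned, and bring in 10⁸ CFU/mL at that stage as a rescue comparison. Recovery there would be consistent with the inoculum feeding the larvae. Call a pathway dispensable on this diet only when its knockout supports normal development from the low starting dose.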